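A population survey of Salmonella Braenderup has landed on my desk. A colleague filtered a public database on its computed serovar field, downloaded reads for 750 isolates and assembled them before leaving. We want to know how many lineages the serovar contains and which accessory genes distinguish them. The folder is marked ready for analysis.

A neighbouring serovar in this folder would look just like an interesting lineage. Computed labels don't always survive a rerun of the same program, and the changes can lean one way, enough to form a convincing cluster. A few percent is plausible, though poorly established, so I need my own count.

Everything goes through local SeqSero2, bettercallsal on reads and SISTR on assemblies. I'll tabulate the fraction matching between each pair of sources, stored labels included, and group the conflicts by serovar and antigen. Incomplete formulas and likely mixtures get separated out.

Each disputed group then needs a tree of the relevant locus (fliC, fljB or rfb) with confirmed references and uncontested isolates, plus clustering on core genome allele profiles and on gene content. If those and my calls all reject Braenderup, the group leaves. SISTR's cgMLST label can't rescue it, because a nearest-reference name can conceal an antigen difference.

Distance alone isn't grounds for removal, since serovars can be polyphyletic. Groups renamed on similarity alone stay unresolved. I'll count lineages both ways and seek antisera confirmation where cultures exist.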